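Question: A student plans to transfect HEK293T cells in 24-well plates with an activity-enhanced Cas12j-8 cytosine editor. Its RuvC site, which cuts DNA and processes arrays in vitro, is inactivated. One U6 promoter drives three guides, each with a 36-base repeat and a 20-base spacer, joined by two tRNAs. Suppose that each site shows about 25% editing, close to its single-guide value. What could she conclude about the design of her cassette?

Model answer: The cassette includes parts that compensate for a defect seen in a test tube, and it is never tested without them. Such a design succeeds both when the compensation is essential and when it is idle. The second possibility is real, because what a molecule needs in isolation may differ from what it needs among the contents of a cell.

The compensating parts here are the tRNAs. She can conclude that her cassette works, but not that they are the reason. If she credited them, she would keep adding about 140 bases to a 175-base insert, an increase of 80%, with no evidence of benefit.

Reasoning alone can't say whether they are dispensable. It happens that engineered, RuvC-dead Cas12j-8 editors perform about as well with three spacers separated only by repeats as with single guides in HEK293T cells. Even a 3′ HDV ribozyme appears unnecessary. The evidence is narrow, the mechanism is unknown, and none of it shows that tRNAs do harm.

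She should therefore build U6, three repeat-spacer units and a terminator, and compare this with each guide alone and with the three single-guide plasmids mixed, at equal editor and total guide DNA. If it matches the mixture within replicate variation, she should adopt the bare array.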